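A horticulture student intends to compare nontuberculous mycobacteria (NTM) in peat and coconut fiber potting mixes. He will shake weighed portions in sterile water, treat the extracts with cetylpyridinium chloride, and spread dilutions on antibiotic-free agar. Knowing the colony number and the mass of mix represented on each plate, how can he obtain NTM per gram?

A plate's total, C, consists of N identifiable NTM colonies plus everything else. Dividing C by the plated mass, m, therefore works only when N/C is near one.

In one chloraminated tap water system, with this decontaminant and antibiotic-free agar, most isolates from low-count buildings are NTM. For first draws from its highest-count taps, the share confirmed by MALDI-TOF mass spectrometry is below 0.1. Should potting mixes vary similarly, their order could reverse.

He should first acid-fast stain about 20 random colonies per mix against an NTM control. If nearly all are positive and a few identify as NTM, C/m stands.

Otherwise, he identifies n random colonies, at least a tenth of each sample's total, sequencing hsp65 from acid-fast isolates that MALDI-TOF cannot match. If k are NTM, random picking makes k/n an estimate of N/C. Thus adjusted NTM per gram = (C/m) × (k/n).

**Is that guaranteed to work for potting mix?**

No. The arithmetic holds, but NTM that never grow or escape identification are omitted, so a small answer doesn't imply few NTM. He should report both values and call the adjusted one recovered, identifiable NTM.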